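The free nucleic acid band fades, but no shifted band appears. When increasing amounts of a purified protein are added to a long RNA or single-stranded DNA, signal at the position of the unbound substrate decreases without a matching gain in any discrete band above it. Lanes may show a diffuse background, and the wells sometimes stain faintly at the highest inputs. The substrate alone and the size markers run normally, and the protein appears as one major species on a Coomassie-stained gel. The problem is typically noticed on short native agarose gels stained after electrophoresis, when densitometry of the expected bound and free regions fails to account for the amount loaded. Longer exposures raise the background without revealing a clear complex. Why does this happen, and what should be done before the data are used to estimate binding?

Most likely, complexes form but are too heterogeneous or aggregated to run as a band. Check these causes in order:

1. Aggregates may escape from the wells. Spin reactions at 16,000 × g for 10 minutes; if substrate pellets, reduce protein, dilute both partners or increase salt.
2. Complexes may dissociate during electrophoresis. Try a colder, shorter run.
3. Bound protein may exclude stain. Use end-labelled substrate.
4. Contaminating nuclease may degrade the substrate despite a clean Coomassie gel. Repurify, or add EDTA or RNase inhibitor as appropriate.

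Measure below the free band too. A small basic protein like HIV-1 nucleocapsid can compact circular ssDNA so that it outruns free DNA, which may take a longer gel to resolve.

Before estimating binding, treat a duplicate reaction with SDS and proteinase K. Full recovery of intact substrate excludes degradation. Free-band depletion can then give an apparent binding midpoint, which should be confirmed by filter binding or fluorescence anisotropy.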